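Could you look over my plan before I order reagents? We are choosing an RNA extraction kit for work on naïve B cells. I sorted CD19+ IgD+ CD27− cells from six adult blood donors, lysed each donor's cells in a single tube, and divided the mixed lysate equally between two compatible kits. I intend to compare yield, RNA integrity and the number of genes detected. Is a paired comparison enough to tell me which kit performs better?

Yes, it is. Hidden memory cells matter when the samples being compared contain different proportions of them, as patients and controls may. Experience varies between laboratories, so check receptor mutations if you later make that kind of comparison. Your kits, though, receive halves of the same lysate, so cell composition is identical and cannot explain a difference. You need neither receptor sequencing nor stricter gates for this decision. Alternate the processing order, match elution volumes, compare libraries at equal read depth, and choose using the within-donor differences and their confidence intervals.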